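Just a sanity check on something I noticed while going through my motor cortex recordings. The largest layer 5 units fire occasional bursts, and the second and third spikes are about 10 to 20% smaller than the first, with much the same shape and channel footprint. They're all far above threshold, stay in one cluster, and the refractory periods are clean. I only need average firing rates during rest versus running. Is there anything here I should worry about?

No, that's normal for layer 5 pyramidal cells. Spikes later in a burst are commonly smaller, largely because sodium channels haven't fully recovered from inactivation, and a 10 to 20% drop with the same shape and footprint fits that well.

It would only bias your rates if the smaller spikes fell below threshold or were split into another cluster. Yours are well above threshold and stay together, with clean refractory periods, so no correction is needed.

Count every spike, including those within bursts, and divide by the total time spent in each state. Then compare rest and running within each unit. If you use an amplitude-based quality filter, just make sure it doesn't trim those smaller spikes. Otherwise, go ahead with the analysis as planned.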